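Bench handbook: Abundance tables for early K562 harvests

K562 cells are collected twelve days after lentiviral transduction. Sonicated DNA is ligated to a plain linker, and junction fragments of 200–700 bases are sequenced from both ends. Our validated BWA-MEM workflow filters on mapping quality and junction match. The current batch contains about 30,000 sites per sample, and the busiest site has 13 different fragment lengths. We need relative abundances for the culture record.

Count distinct shear lengths per site, as usual.

1. Check the busiest site against the available lengths. Length counting underestimates a clone when it contributes so many molecules that independent ones often break at the same position. Here the maximum is 13 lengths among roughly 500 possibilities, so such coincidences are rare and there is no reason to remake the libraries with unique molecular identifiers.
2. Keep the existing alignments. A strict whole-read identity cutoff can remove a site whose flank differs from the reference, but this workflow already relies on mapping quality and the junction.
3. Merge positions within about seven bases, so that small coordinate differences do not split one integration. Report ambiguous hits separately, because they can form false sites.
4. Collapse reads with the same site and shear point, which removes PCR copies.
5. Divide each site's distinct lengths by the sum over all sites. Report the counts alongside the fractions, since small counts carry substantial sampling error.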